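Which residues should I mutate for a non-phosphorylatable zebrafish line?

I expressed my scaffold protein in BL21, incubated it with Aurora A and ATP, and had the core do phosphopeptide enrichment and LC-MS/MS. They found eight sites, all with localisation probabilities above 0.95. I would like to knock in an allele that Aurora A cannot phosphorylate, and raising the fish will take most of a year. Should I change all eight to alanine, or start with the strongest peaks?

Hold off on both, because so far you know only that eight sites were detected. Localisation scores tell you where a phosphate sits, but not what put it there. Protein from BL21 can show sites with no Aurora A at all, possibly accounting for half a list, and you could spend a year on irrelevant substitutions. Other people's experience is mixed, so test your own batch.

Run ATP reactions with and without Aurora A, at least three of each. Don't economise on the controls, since background sites drop in and out between runs. Add β-casein before digestion, process everything the same way and have the core inject controls first. Ask for each phosphopeptide's peak area in every run, even where it was not identified, normalised to the spike. Keep the sites whose increase is reproducible and well beyond replicate scatter.

Then compare radiolabelled ATP incorporation into wild-type protein and alanine mutants, alongside substrate-only and kinase-only reactions. Remaining substrate labelling may reveal a site the spectrometer missed. Peak height is not occupancy, and you should seek evidence in cells before making fish.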